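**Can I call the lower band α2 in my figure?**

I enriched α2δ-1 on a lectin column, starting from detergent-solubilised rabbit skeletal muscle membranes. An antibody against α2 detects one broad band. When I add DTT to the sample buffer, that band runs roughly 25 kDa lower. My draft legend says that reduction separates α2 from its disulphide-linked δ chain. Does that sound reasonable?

**Best answer**

This pattern arises because muscle cuts the α2δ-1 precursor into two chains that remain joined by disulphide bonding until you add DTT. A similar drop can mislead with soluble, C-terminally truncated α2δ-1 secreted from HEK293 cells, which runs faster after reduction even when mostly uncleaved. Your material, however, comes from muscle membranes. It is the native, anchored subunit, whose processing is well established independently of your blot. The standard interpretation applies, so label the unreduced band α2δ-1, label the reduced band α2, and keep your legend.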